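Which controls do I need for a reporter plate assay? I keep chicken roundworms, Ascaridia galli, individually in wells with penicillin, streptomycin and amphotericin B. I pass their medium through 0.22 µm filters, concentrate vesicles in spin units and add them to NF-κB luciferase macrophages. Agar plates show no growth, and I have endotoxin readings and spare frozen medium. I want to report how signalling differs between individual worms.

**Best answer:** Your most important missing check is for mycoplasma. Worms from a gut can carry it despite washing and your three drugs. It can squeeze through your filter, collect in the spin unit and switch on NF-κB through TLR2. Your brightest wells might simply represent the most contaminated worms. Ordinary plates seldom reveal it, and endotoxin assays detect lipopolysaccharide, which it lacks.

Run mycoplasma PCR on your frozen medium now, and describe anything untested as having unknown status.

For future batches, add 10 µg/mL ciprofloxacin to warm saline containing your usual antimicrobials. Give four 15-minute washes and then three one-hour washes at 37 °C, using fresh solution each time. Maintain 5 µg/mL ciprofloxacin with the other drugs through every daily medium change. Screen each worm's harvest every day by both PCR and plating, and discard any that fails. Switching purification methods is no dependable substitute.

These doses were developed for Ascaris suum, and their effect on vesicles is uncertain. Before adopting them, compare mycoplasma status, motility and reporter activity with and without ciprofloxacin.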